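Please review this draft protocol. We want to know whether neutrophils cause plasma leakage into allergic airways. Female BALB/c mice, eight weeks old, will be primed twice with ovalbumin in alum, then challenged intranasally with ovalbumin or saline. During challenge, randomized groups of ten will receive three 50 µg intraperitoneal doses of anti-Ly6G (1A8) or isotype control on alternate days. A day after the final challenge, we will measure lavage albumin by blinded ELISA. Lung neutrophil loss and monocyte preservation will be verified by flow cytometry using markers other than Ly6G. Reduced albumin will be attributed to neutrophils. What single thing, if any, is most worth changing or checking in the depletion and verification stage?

The attribution requires that the antibody removes neutrophils and does not directly remove something else that causes leakage. I'll start with whether depletion will work. Ly6G antibody can mask its own epitope and make surviving cells seem absent, but verification with other markers handles that. Anti-rat antibodies and marrow replenishment can undermine prolonged treatment, but this course spans only about five days, and depletion is measured in the lung itself. Dosing only during challenge leaves priming intact.

Next is specificity. The familiar problem is monocyte loss with anti-Gr-1, which also recognizes Ly6C. Using 1A8 largely avoids that, and monocytes are being checked anyway. The isotype group covers general effects of injecting rat antibody, although it cannot control for binding to another Ly6G-bearing cell.

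That leaves eosinophils. Ovalbumin and alum in BALB/c mice produce a strongly eosinophilic response, and eosinophil products can damage the airway barrier and increase permeability. They are usually treated as Ly6G-negative, but my recollection is that a subset expresses Ly6G in allergic or IL-5-rich conditions. I am unsure how much of that subset this dose would remove. If it removed an appreciable number, I would see fewer neutrophils, preserved monocytes and lower albumin, exactly the pattern the protocol would credit to neutrophils. Nothing in the stated verification distinguishes those explanations, and the cells are already going through a cytometer.

The one change I would make is to add absolute eosinophil counts to the lung panel in both antibody groups, identifying them as Siglec-F-positive, CCR3-positive, CD11c-low cells without using Ly6G. Preserved counts would largely dispose of the concern. A fall could reflect either direct depletion or reduced recruitment downstream of neutrophils, so in that case I would not attribute the lower albumin to neutrophils alone. Eosinophil loss is a plausible risk, far from a certain one, but it bears directly on the conclusion.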